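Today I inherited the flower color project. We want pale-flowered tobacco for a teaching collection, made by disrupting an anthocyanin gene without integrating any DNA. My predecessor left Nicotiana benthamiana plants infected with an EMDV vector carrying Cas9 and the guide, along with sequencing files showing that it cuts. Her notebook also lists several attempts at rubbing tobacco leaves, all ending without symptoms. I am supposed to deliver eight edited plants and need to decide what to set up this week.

Those failed rubbings tell me the virus needs a graft to get in. My instinct is to put tobacco on top as a phloem sink, but it edits about three times better underneath, probably because it becomes more thoroughly infected. I will use tobacco rootstocks, heal healthy N. benthamiana scions onto them for a week, and then inoculate the scions. That advantage rests on little evidence, so I will measure rootstock leaf indels myself. Infected cells seem to regenerate badly, so I will halve that figure. At 40%, eight edited plants means forty regenerants, plus spares.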